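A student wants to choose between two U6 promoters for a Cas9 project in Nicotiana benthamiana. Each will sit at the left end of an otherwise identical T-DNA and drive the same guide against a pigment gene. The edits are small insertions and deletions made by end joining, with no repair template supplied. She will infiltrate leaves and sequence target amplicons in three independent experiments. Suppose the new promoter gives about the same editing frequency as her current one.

**1. When does testing U6 in one position give a misleading negative?**

It does so when U6 is attached to a knock-in donor to improve insertion. In infiltrated N. benthamiana leaves, U6 at the donor's right end raises knock-in reporter signal about fourfold, whereas U6 at the left end gives no detectable gain. A left-end test alone therefore misses a useful promoter.

**2. Does that problem arise in her comparison?**

No, because she supplies no repair template. The right end might help by sending transcription through the donor and opening its duplex, or by protecting a homology arm with extra sequence. Both explanations require a donor. Her promoters simply make guide RNA, and the cell repairs the cut by end joining. The left end of her T-DNA is not the end of a homology arm.

**3. What should she conclude and do?**

She should take the comparison at face value. The new promoter offers no detectable advantage for this guide, so she should keep her current construct and proceed to making knockouts.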